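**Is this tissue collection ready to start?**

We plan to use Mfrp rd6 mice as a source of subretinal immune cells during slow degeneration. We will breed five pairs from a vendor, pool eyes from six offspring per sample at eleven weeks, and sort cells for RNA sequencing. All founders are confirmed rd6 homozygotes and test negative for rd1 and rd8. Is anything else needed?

**Best answer**

The usual objection is that rd8 also causes retinal spots, but your genotyping excludes it.

What remains is that you are using an established stock as a predictable source of material. Such stocks bring along other genetic features, which affect whatever you harvest. E. coli K-12 looks like an empty host for attaching foreign sugars to proteins, yet remnants of its own sugar pathway can leave most of the product unmodified.

In your mice, an extra mutation could put cells from devastated retinas into the pools. You would then report their response as typical of slow degeneration.

Add two checks first. Vendor-derived rd6 colonies can contain Pde6b rd10, which leaves homozygotes without an outer nuclear layer by six weeks. They still develop white spots, and they pass the rd1 test. Sequence Pde6b exon 13 in all ten founders and replace any carriers. Then scan the first litters by optical coherence tomography at four and six weeks, and investigate any detachment or severe thinning before pooling eyes.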